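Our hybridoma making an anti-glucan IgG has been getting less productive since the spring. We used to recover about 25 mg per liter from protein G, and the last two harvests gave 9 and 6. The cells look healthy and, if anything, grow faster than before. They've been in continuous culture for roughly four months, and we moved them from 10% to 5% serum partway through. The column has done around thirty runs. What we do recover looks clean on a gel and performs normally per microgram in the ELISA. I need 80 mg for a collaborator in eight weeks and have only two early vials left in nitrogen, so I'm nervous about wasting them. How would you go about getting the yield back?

Most likely, faster-growing nonproducers are taking over, which fits four months in culture and a progressive decline. I'd thaw one early vial now. You won't be wasting it if you freeze ten or so new vials within the first few passages, and the second stays untouched.

Recover it in the original medium with 10% serum, keep it apart from the current culture, and check secretion and mycoplasma before scaling up. Freeze some current cells too, and subclone them by limiting dilution at about 0.5 cells per well in two or three 96-well plates. Screening at 10 to 14 days should give you a backup producer.

The other candidates are the serum reduction and a tired column, although thirty runs isn't excessive. Test the column first by running unpurified supernatant and flow-through in your ELISA, with purified antibody as the standard. Supernatant near 6 mg/L points to the culture. If it's still near 25 mg/L, you're losing antibody during purification, so replace the resin and reload any saved flow-through. To test serum, grow the current cells in 5% and 10% for a week and compare antibody per cell. A rebound at 10% means you should stay there.

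At your old yield, 80 mg takes 3.2 liters, so plan on five. Allow two weeks for recovery and banking, two for expansion, and two for production, leaving two for purification and slippage. Use roller bottles or large flasks, harvest when viability falls to about 50%, and check the first batch's titer early. Make sure each load fits the column's capacity, and use low-IgG serum if the cells tolerate it, because protein G also captures bovine IgG.

If the thawed cells produce poorly, switch to your best subclone before touching the last vial. Meanwhile, keep collecting from the current culture, since that antibody is still good. From then on, restart from the bank every six to eight weeks.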